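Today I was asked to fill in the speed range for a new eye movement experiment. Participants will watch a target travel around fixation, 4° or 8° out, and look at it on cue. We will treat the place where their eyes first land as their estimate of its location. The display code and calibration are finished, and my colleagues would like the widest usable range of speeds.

Ordinarily I'd go up to the attentional limit, about 2 revolutions per second, but saccades undershoot much earlier. On our outer orbit, that rate would cost roughly 40% of the distance.

I'll instead require a gain (amplitude over radius) of 0.85. Gain seems to depend mainly on linear speed, and that requirement allows about 20°/s. Dividing by each circumference, 2πR, gives me 0.8 revolutions per second at 4° and 0.4 at 8°. The scaling is uncertain, so I'll measure gain around both limits first, with short saccades included.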